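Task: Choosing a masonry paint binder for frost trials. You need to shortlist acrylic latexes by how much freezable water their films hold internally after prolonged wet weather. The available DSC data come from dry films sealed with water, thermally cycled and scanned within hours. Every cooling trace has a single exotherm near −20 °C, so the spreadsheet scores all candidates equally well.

Remeasure before shortlisting. Brief contact with water, even with cycling, can hide freezing bound water and understate total bound water by up to half, so the tie may be false. Keep weighed dry pieces in excess deionized water for seven days, then seal them and repeat the scans. Rank by the cooling signal at about −40 to −50 °C, dividing its heat by the crystallization enthalpy and dry mass. This timing is established for few formulations, so monitor uptake by daily weighing, and soak longer before accepting any zero.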